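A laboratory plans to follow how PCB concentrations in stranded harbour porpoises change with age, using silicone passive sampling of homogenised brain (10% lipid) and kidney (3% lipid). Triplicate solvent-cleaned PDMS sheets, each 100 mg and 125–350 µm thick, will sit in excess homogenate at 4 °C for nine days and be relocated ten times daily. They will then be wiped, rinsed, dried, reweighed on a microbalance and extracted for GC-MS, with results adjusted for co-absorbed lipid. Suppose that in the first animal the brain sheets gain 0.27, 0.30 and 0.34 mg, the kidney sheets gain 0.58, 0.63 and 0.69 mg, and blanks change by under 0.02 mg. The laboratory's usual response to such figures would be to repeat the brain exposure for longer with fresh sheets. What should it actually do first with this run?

The brain sheets gained about 0.3% of their mass and the kidney sheets about 0.6%, although brain has over three times as much lipid. That tempts us to say that the brain exposure has not finished. Let us see whether that follows.

The blanks are far too steady for weighing error to explain the gap. Residue left after wiping could contribute, but the replicates are fairly consistent. Too little tissue would be depleted by the silicone, but we have an excess, and frequent relocation limits local depletion. Cold slows diffusion while preserving the tissue, and a longer exposure likewise trades closer equilibrium against more decomposition. We need evidence that we are short of equilibrium before paying that price.

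Does the weight supply it? With excess tissue, the final gain depends on which lipids can dissolve in silicone, more than on total lipid content. Brain is rich in cholesterol and polar membrane lipids, which enter PDMS poorly compared with storage fats. Kidney could therefore give a larger gain with both tissues fully equilibrated. Besides, the PCBs contribute negligible weight and equilibrate at their own rates.

Thickness gives us a better test. Thin sheets equilibrate faster, and at equal mass a 125 µm sheet has 2.8 times the area of a 350 µm sheet. If our triplicates span that range, early uptake should differ by nearly that factor, yet the brain gains differ by only about 1.26 times. That suggests lipid uptake is near its plateau, although it cannot prove the same for PCBs.

We should first extract and analyse these sheets individually, apply each one's own lipid correction, and compare PCB concentrations across thicknesses, especially for the heaviest congeners. Agreement supports keeping nine days, while consistently higher concentrations in thinner sheets would justify a longer exposure. We can be fairly confident that the weights alone give no reason to repeat the run.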